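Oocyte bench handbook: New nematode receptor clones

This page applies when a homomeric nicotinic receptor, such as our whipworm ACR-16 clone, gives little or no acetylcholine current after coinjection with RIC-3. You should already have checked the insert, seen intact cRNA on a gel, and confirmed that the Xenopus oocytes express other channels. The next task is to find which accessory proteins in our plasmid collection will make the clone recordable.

1. Set up receptor plus RIC-3 and a proven related receptor. These define the baseline and expose bad batches.
2. Add NRA-2, NRA-4 and EMC-6 to the baseline in three separate tubes. This step matters most, because mixing effective helpers can erase their benefit. A negative cocktail excludes none of its ingredients.
3. Deliver 12.5 ng of each cRNA in 50 nL, keeping the receptor dose constant.
4. Measure responses to 100 µM acetylcholine in 12 to 15 cells per condition, since rescued currents are small and variable.
5. Record all conditions on the same days, including day three, because currents can still be rising.
6. Repeat the strongest condition in another batch. The procedure derives mostly from one receptor, and yours may differ.
7. Extend the winner by one protein at a time, accepting only improvements. If every single addition was silent, try pairs. Equalize RNA with an unrelated transcript to separate interference from overload.
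8. If responses stay too small, graft in a well-expressing relative's large intracellular loop and rescreen. Grafting can alter pharmacology, so treat those values as estimates.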